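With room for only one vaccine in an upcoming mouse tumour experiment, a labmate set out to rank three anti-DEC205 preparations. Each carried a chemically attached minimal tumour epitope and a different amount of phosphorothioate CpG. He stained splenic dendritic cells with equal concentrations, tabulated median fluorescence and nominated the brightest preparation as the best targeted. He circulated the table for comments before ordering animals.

This table cannot yet support a choice, because brightness may combine three kinds of attachment. Besides the antibody, a minimal epitope can bind dendritic cells unaided, even on ice, and phosphorothioate CpG can make an irrelevant antibody stain almost as well as a targeted one. Neither needs DEC205 or yields to its blockade. His favourite may simply be the stickiest.

He should pair each preparation with a similarly loaded isotype and examine CD8α+ and CD8α− cells at a subsaturating dose. A 15-minute pretreatment with free epitope (15 µM), non-stimulatory phosphorothioate oligonucleotide (5 µM) or unlabelled antibody (100 µg/ml), alone and combined, will separate the routes. The share removed is (unblocked − blocked)/(unblocked − background), calculated from medians.

Peptide binding has been seen with just one epitope, so his might be unaffected. If free epitope does compete, he should lengthen the peptide or preferably fuse the full antigen genetically, then retest with CpG attached. The final choice should rest on uptake and priming in mice against the matched isotype, which can sometimes prime better than the targeted vaccine.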